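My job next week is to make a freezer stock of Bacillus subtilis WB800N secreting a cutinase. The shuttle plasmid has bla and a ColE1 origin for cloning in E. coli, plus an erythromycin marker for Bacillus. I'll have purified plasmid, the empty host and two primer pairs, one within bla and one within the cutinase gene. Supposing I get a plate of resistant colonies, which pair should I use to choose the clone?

Above all, I need to see free plasmid before I freeze anything, and neither pair can show me that. WB800N has a pBR322-derived plasmid integrated at ispA, including bla, the ColE1 origin and much of tetA. The bla pair will therefore amplify the empty host. My vector may also recombine with that DNA, and an integrant would still be resistant and cutinase-positive. How often that happens isn't established, so I'll look at several clones.

I'll shortlist with the cutinase pair, provided it gives nothing on untransformed cells. Then I'll treat each candidate with 1 mg/ml lysozyme in resuspension buffer for 30 minutes at 37 °C and miniprep it. Uncut and digested samples will go beside the original plasmid on a gel. That costs a day or two. It won't rule out an extra chromosomal copy, but it answers whether free plasmid is there.

If many candidates lack it, I'll first try KO7A, which has no known vector remnants. Otherwise, I'll bank a clone that shows free plasmid, gives the complete digest pattern and secretes cutinase.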